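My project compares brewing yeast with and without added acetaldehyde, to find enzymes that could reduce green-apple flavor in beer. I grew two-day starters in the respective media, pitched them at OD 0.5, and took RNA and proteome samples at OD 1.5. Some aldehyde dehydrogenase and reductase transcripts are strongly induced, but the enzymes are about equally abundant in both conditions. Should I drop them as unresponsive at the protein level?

Keep them, and measure those enzymes in both starters before deciding. Your cultures only tripled, so the starters supplied a third of the harvested biomass, including its long-lived proteins.

The untreated starter matters most. Yeast makes its own acetaldehyde, and an aging control may induce the same enzymes as your treatment. The dosed starter may meanwhile have cleared its aldehyde and ended up with less enzyme. Equal protein at harvest would then conceal real induction, despite matched starters and whether or not familiar stationary-phase genes stand out.

Express the treated and untreated starter levels, T and C, relative to steadily growing untreated yeast. Calculate [fT + (1 − f)r]/[fC + (1 − f)], where f is 1/3 and r is the transcript ratio, assumed constant. If this matches your protein ratio, inheritance is enough to explain it.

The evidence for this effect is circumstantial and comes from bacteria, so check it by keeping your yeast exponential and exposed for about eight doublings. Protein ratios should move toward transcript ratios. Persistent gaps, or short-lived enzymes, point instead to post-transcriptional control.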